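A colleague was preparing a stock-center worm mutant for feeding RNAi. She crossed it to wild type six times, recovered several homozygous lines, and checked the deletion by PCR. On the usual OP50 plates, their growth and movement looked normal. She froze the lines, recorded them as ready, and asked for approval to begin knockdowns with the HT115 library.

Approval should wait, because every check used OP50. Some hidden mutations, such as the copper-importer defect in RB2355, barely show there but badly slow growth on HT115, even with no knockdown. Six outcrosses still leave a mutation 5 cM away about three times in four.

She should compare egg-to-L4 times for each line, wild type and an independently made allele on pure empty-vector HT115, with siblings on OP50. Bleaching to obtain eggs matters, as a lawn containing just 1% OP50 can conceal the delay. Approve the lines that develop like the independent allele.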